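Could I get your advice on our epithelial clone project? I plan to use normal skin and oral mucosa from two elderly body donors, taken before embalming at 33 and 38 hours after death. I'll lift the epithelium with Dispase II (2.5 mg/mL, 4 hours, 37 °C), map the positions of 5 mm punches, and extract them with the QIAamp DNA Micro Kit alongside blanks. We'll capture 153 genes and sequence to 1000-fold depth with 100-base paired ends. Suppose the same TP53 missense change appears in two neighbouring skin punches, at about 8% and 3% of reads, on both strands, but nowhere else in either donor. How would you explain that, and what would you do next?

Let's start with what those fractions mean. For a heterozygous mutation in diploid cells, 8% and 3% correspond to about 16% and 6% of cells. Each punch covers roughly 20 mm², so we have about 3 mm² and 1 mm² of mutant epithelium, a plausible TP53 clone in elderly skin.

Could the postmortem delay or processing have made it? Epidermal DNA generally survives 33–38 hours well, especially with refrigeration, and we only need fragments of a few hundred bases. We have avoided formalin. Dispase cuts basement membrane proteins, and although four warm hours allow some nuclease activity, neither it nor the column chemistry should create one particular substitution. Any carrier RNA would inflate absorbance readings, so we measure DNA by fluorescence. Severe degradation would show up as short inserts and high duplication, while base damage would give scattered, usually strand-biased calls. At 1000-fold unique depth we have about 80 and 30 supporting reads, against roughly one expected from error.

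Could we have carried mutant cells across on the punch or in the Dispase bath? Blanks would not fully test that, but to get 3% from an 8% source, nearly 40% of the second sample's DNA would have to come from the first. Stray cells or index misassignment fall far short, and the other punches are negative.

So we most likely have one somatic keratinocyte clone extending across the two punches. Two independent hits at a hotspot are possible but less likely, particularly if the punches nearly touch. It does not by itself indicate cancer.

Next we check deduplicated support and mapping quality, confirm the variant by droplet digital PCR, and look for shared passenger mutations, which would support common ancestry. A C-to-T change at a dipyrimidine would fit sunlight exposure. We then sample the intervening and surrounding epithelium with smaller punches to map its edges, provisionally counting it as one clone of roughly 4 mm² or more, assuming no loss of heterozygosity.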